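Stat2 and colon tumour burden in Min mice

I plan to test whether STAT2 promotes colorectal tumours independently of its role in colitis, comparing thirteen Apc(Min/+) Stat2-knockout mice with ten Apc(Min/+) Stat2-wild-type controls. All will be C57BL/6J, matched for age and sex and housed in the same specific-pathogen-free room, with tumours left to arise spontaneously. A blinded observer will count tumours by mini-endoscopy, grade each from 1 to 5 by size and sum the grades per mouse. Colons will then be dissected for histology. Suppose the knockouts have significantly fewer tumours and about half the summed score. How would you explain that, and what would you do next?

The result would indicate that STAT2 promotes Apc-driven colon tumours without requiring colitis. Hidden colitis could explain it only if appreciable inflammation were present and differed between genotypes. That is unlikely in untreated, specific-pathogen-free C57BL/6J Min mice, whose adenomas arise through loss of the remaining Apc allele, and your histology would reveal it.

Fewer tumours suggests an effect on initiation or early outgrowth. Because the summed score includes number, compare grades separately to assess growth. Next, I would count small-intestinal adenomas, stain for Ki-67 and cleaved caspase-3, and measure interferon-responsive genes. Tumour organoids and tissue-specific Stat2 deletion would then show whether STAT2 acts in the epithelium or in the surrounding cells.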